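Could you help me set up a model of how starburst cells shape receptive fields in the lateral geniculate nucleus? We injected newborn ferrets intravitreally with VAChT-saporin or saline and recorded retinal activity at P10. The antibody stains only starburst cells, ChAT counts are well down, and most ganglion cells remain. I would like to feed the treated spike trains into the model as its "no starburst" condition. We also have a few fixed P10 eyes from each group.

Section those eyes before naming that condition. A conjugate with starburst-selective staining can deplete horizontal cells as severely as its target, because killing depends on uptake and vulnerability in living tissue. Your counts would miss this, and the model would credit everything to starburst cells.

1. Cut vertical sections at matched eccentricity. Stain for ChAT, Brn3a and, above all, calretinin, which labels both ferret horizontal cell types. Measure thickness with DAPI.
2. Count each class separately per millimeter, finding horizontal cells at the outer edge of the inner nuclear layer.
3. With animals as replicates, calculate loss as 1 − (treated density / control density), and compare each class with starburst cells.
4. Check any horizontal cell deficit with calbindin, which labels the A-type, since reduced expression can resemble death.

Evidence for this collateral loss is limited, so let your own tissue decide. If another class is substantially depleted, call the input "immunotoxin-treated." You can still model how disrupted retinal activity affects the geniculate, but a starburst-specific claim would need an independent, more selective manipulation.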